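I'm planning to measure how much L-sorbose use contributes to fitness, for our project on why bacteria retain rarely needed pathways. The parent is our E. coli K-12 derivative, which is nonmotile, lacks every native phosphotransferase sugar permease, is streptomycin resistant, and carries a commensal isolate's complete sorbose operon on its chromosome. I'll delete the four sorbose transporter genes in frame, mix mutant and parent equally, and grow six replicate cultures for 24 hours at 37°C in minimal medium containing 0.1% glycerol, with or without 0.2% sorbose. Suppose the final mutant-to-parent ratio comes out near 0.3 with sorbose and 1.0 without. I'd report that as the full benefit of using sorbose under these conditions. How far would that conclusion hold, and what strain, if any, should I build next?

The comparison captures the full benefit only if the mutant gains nothing from sorbose and suffers no unrelated handicap.

The main threat to a transporter deletion is a second route of entry, since the catabolic enzymes remain and sugar permeases often overlap in specificity. Here, however, every native phosphotransferase sugar permease is already absent. The pathway also starts from sorbose 1-phosphate, made during transport, so free sorbose leaking through another kind of carrier would not readily feed it. Deleting the whole operon should therefore reveal little more.

Disruption of downstream genes is unlikely with an in-frame deletion, and the ratio of 1.0 without sorbose argues against a general defect. Streptomycin resistance and lack of motility are shared by both competitors. Any interference of sorbose uptake with glycerol use belongs in the net benefit being measured.

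The mutant might still consume acetate or other products released by the parent. If glycerol were shared equally and both substrates gave similar yields by mass, the ratio would be 0.05/(0.05 + 0.20) = 0.2. A result of 0.3 is reasonably close, and incomplete sorbose use, unequal yields or cross-feeding could each explain the gap. Any such sharing is part of the outcome in mixed culture, and removing more sorbose genes would not prevent it.

That calculation also shows that the advantage could arise largely from exclusive access to extra carbon. Its size therefore belongs to these concentrations, this starting mixture and this growth period, and it is not a general growth-rate difference.

The conclusion should hold, with fairly high confidence, as the net competitive benefit of sorbose use under the stated conditions: a 1/0.3, or roughly 3.3-fold, advantage to the parent over one 24-hour culture. No further strain is needed for that claim.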